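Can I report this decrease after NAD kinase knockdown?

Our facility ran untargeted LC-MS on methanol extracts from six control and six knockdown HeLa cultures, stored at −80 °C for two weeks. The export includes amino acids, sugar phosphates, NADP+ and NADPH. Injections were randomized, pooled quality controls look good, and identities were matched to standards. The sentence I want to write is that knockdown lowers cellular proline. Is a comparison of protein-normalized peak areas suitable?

Yes, the ordinary comparison is suitable for that sentence.

An experiment like yours needs extra work when the claim concerns the NADP pool. NADP+ and NADPH can break down or turn into one another during routine extraction and storage, sometimes unequally between groups, so their apparent change can have the wrong sign. Such a claim calls for fresh samples and a targeted assay that preserves both forms.

Your claim is about proline, which is stable under the handling you describe. Knocking down an enzyme that makes NADP does not make proline fragile, and you already have a confirmed identity and acceptable quality controls.

Divide each proline area by its protein value, take logs, and compare the groups with Welch's t-test, treating each culture as one replicate. Back-transform the difference and its confidence limits to get a fold change, and show all twelve points. If you picked proline after scanning the whole panel, correct for multiple testing. If the decrease holds, report it as a change in relative abundance using the data you have.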